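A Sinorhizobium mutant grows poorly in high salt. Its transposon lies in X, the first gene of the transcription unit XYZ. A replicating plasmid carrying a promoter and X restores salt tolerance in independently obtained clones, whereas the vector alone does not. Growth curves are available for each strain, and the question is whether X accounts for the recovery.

Each curve arises from everything the cells express, so consider what a plasmid-bearing cell can become if the transposon blocks transcription of YZ.

With the plasmid free, it expresses X alone. After one crossover within X, downstream of the transposon, the plasmid promoter drives intact XYZ and the marker remains. After crossovers on both sides, the transposon is gone and XYZ is expressed normally.

All three states can give tolerance, but only the first singles out X. The empty vector cannot reach the other two, and independent clones can all reach the same one. These routes are inferred from sparse evidence, with no general frequency known, so the state must be measured.

Expression of YZ separates the first state from the others. Therefore, measure it by RT-qPCR in the assayed cultures of wild type, mutant, vector control and rescued clones. Vector-to-chromosome PCR then detects integration, and chromosomal primers outside the cloned region detect repair.

Tolerance with YZ silent means X suffices. Tolerance with YZ restored implicates only the operon, so next supply YZ alone, verify expression and retest.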